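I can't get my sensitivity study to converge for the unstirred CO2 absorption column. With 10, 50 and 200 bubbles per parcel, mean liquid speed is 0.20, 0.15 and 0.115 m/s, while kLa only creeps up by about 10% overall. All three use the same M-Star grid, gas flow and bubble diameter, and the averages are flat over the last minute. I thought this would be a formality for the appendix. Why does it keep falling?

Most likely, it's M-Star's third-law coupling exponent, n. A parcel of N bubbles exerts N^n times one bubble's force on the liquid. At the usual default of 0.5, your runs transmit only 32%, 14% and 7% of the full force, and without an impeller, nothing else drives circulation. kLa moves much less because parcels preserve surface area per unit gas volume, creeping up as slower flow retains bubbles longer.

I'd check these in order:

- If n is below 1, set it to 1 and repeat all three runs. At steady state, the upward force on the liquid should roughly equal the buoyancy of all the represented gas. If a shortfall remains, ask M-Star support.
- If speed or kLa still drifts, parcels may be too sparse. Run 5, 2 and 1 bubbles per parcel on the same grid, and look for agreement within about 5%. A parcel's gas volume approaching the cell volume is a warning sign.
- Injection may be too intermittent. If parcels leave the sparger in separate puffs or miss some holes, use smaller ones.

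Full coupling can be unstable in large columns. If so, try 0.9 at several parcel sizes and fit U = U₁N^β, where U₁ is only a rough estimate of the single-bubble speed. Check against measured circulation and holdup, since single bubbles can miss swarm effects.

If single bubbles won't fit in memory, find an acceptable parcel size in a smaller column with the same cell size and superficial gas velocity, or use a two-fluid model. Report speed, kLa and n in the appendix, and rerun any mixing results that used the old settings.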